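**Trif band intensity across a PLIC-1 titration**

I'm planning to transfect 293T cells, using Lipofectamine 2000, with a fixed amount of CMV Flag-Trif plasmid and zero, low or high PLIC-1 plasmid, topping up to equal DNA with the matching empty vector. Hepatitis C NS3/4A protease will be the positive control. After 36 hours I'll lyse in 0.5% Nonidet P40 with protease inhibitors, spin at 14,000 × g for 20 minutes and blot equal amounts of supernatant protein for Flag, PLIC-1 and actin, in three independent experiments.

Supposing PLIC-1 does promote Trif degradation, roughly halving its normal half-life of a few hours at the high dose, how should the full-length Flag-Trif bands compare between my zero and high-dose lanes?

The amount of Flag-Trif reflects the balance between synthesis and removal. With a fixed dose of Trif plasmid and total DNA balanced by the matching empty vector, synthesis should be broadly similar across your lanes. At steady state, abundance equals the synthesis rate divided by the degradation rate constant, so it is proportional to half-life. Halving the half-life halves the amount of protein.

Your timing suits that calculation. Expression from a transient transfection is never perfectly constant, but 36 hours spans many half-lives of a few hours each, so the protein level should track its synthesis fairly closely. For example, half-lives of four and two hours would both leave ample time to approach the twofold difference.

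The step worth thinking about is the spin, because overexpressed Trif can assemble into complexes that resist mild detergent, and you will blot only the supernatant. Losing a similar fraction to the pellet in each sample would leave the ratio unchanged. To erase the difference, PLIC-1 would have to roughly double the share of Trif that is soluble, and there is no particular reason to expect that. If it instead drew Trif into aggregates, the band would fall further. Solubility could therefore shift the exact figure, and a fainter band would not by itself prove degradation, but it is unlikely to hide the decrease you are supposing.

Quantify unsaturated bands relative to actin, and compare each with the zero-dose lane from the same experiment. NS3/4A should also reduce full-length Trif by cleaving it, showing that the blot can detect a loss.

**The full-length Flag-Trif band should be clearly weaker at the high PLIC-1 dose, at roughly half the zero-dose intensity**, with the low dose probably in between and actin essentially unchanged.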